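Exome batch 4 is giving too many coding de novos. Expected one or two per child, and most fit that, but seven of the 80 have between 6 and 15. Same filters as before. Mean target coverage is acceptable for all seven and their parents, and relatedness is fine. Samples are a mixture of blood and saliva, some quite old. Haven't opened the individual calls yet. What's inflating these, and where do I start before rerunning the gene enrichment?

My best bet is artefacts or somatic variants in those seven children's DNA, with missed parental heterozygotes next. Start by plotting the child's allele fraction for every call, comparing the seven with the other 73, alongside substitution type, parental depth and gnomAD frequency. Then open the calls in IGV, as there are only about 70.

Low fractions with mostly G>T or C>T changes suggest damage in old DNA or a low-complexity library. Check read orientation bias, duplication rate and extraction batch. Orientation filtering helps, but a fresh extraction and library is the real fix.

Low fractions at common polymorphisms suggest contamination from another person, which can pass a relatedness check. Run VerifyBamID2 and look closely above about 2%. In saliva, clustered mismatches on short or heavily clipped alignments point to bacterial reads, which you can remove with alignment filters or microbial decoys.

Fractions near 0.5 at known variants suggest inherited alleles missed in a parent. Good mean coverage can hide local gaps, especially if capture kits differ within a trio. Require at least 10 to 15 reads in each parent, and inspect the raw pileups for alternate reads.

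If the calls are clean and novel but mostly below 0.35, consider somatic clones, and confirm that no DNA came from a cell line or whole-genome amplification. A second tissue will settle that. Paternal age alone won't explain these counts.

For a first pass, I'd require GQ of at least 20 throughout the trio, child allele fraction of 0.3 to 0.7 and population frequency below 0.1%, then collapse nearby calls into single events and review any recurring across families. Apply this to all 80. If the excess survives, test a few calls per child by amplicon sequencing of fresh trio DNA.

Before enrichment, check that synonymous counts match expectation. Exclude unresolved trios from both the counts and the denominator, and run it with and without the seven.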